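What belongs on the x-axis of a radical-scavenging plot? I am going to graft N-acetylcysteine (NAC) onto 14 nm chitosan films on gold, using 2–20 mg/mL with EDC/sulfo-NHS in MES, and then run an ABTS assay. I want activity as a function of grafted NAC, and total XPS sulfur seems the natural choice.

Use free thiol at 164–165 eV, from intact films only. Your highest concentrations will thin the chitosan and put sulfur on the gold, so the apparently best-loaded points will be damaged coatings. Start at 4 mg/mL and pH 6.5, and compare ellipsometric thickness with a buffer-only film, since 8 mg/mL causes thinning without a leap in sulfur. Include an EDC/sulfo-NHS blank, as those reagents add thickness. Drop films that are thinner than the buffer film, peak at 162 eV or show clearly increased gold, and plot scavenging for the rest.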